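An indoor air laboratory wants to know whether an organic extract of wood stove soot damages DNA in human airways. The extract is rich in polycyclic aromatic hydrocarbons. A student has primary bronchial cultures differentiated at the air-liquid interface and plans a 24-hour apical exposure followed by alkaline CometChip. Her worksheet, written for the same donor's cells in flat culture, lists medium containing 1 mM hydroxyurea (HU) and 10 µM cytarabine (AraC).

**1. Should she prepare the medium as written?**

No. Bronchial monolayers tolerate those concentrations, but differentiated cultures accumulate damage even with vehicle alone, leaving less room to see a soot response. She should start at 0.25 mM HU and 2.5 µM AraC in the basal medium throughout exposure.

**2. Why not leave both drugs out?**

Excision repair removes bulky adducts through short-lived strand breaks. HU and AraC hold those breaks open so that the assay can detect them. Without the drugs, an extract that forms adducts could look harmless.

**3. How can she confirm her choice?**

The lower pair rests on limited work from one laboratory, so she should test 0, 0.125, 0.25, 0.5 and 1 mM HU, each with one hundredth as much AraC on a molar basis. Every level needs vehicle inserts and inserts given about 0.57 µg/cm² apical benzo[a]pyrene. She should keep a nontoxic pair that reveals benzo[a]pyrene damage without pushing controls above 20–30% tail DNA, then test the soot with and without it against matching vehicle controls.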